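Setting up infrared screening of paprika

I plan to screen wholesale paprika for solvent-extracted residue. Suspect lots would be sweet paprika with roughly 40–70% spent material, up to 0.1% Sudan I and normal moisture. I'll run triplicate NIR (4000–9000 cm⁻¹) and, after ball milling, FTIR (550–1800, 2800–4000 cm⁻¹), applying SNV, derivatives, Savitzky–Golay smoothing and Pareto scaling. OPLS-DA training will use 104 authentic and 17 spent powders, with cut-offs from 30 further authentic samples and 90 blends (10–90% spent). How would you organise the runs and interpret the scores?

Solvent extraction removes most of paprika's oil, roughly a tenth of its mass. A blend with 40–70% spent material therefore lacks several percentage points of lipid. This should weaken the FTIR bands near 2925, 2855 and 1745 cm⁻¹ and the NIR bands near 5800 and 4300 cm⁻¹.

Sudan I restores the appearance of such blends, so could it also restore their spectra? Its strong colour comes from visible absorption, well outside these windows. At 0.1%, it is tens of times less abundant than the missing oil, and its aromatic bands cannot replace aliphatic and ester bands. It will not hide the depletion.

Natural variation in oil content matters more. A 10% blend loses only about one percentage point of lipid, which differences in seed content could cover. At 40–70%, the deficit should usually be distinguishable, although an unusually oily base could bring a 40% blend near the cut-off.

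The plan is sound. Randomise classes across days, standardise milling and packing, remix between NIR readings, and include regular backgrounds and a control powder. Average the triplicates, fit separate NIR and FTIR models, and confirm that lipid bands drive the loadings. Then freeze the models and set cut-offs using the 30 authentic samples and 90 blends, ideally made from powders outside the training set. With authentic coded 1 and spent 0, suspect lots should score roughly 0.6 to 0.3, with or without dye, and most should be flagged. Treat scores as evidence of depletion rather than exact percentages, confirm borderline lots by extractable oil, and test for Sudan I separately by chromatography.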